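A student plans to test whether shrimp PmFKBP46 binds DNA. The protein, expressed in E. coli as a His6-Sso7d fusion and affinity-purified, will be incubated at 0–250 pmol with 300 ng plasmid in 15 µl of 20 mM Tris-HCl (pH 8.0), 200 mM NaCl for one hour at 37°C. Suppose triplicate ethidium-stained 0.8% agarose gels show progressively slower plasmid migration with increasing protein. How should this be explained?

A shift that grows with protein concentration suggests that something is binding the plasmid, so the question is which part of the preparation is responsible. Protein load alone is an unlikely explanation. The top dose is about 17 µM, or roughly 1 mg/ml, and a nonbinding protein at that level generally leaves plasmid migration alone, particularly in 200 mM NaCl. The His6 tag is also unlikely to contribute much, since it is largely uncharged at pH 8.

Sso7d is another matter. Although used as a solubility tag, it is a small, basic chromatin protein from Sulfolobus that binds double-stranded DNA with little sequence preference, which is why it is fused to polymerases to improve processivity. Nothing in the plan removes it, so every PmFKBP46 molecule carries a DNA-binding domain.

There is plenty of it to matter. The 300 ng of plasmid contains roughly 460 pmol of base pairs, and Sso7d covers about four base pairs, giving around 115 pmol of sites against up to 250 pmol of fusion. Its affinity is roughly micromolar, and although the salt will weaken binding, substantial occupancy is still likely. Each bound molecule adds the bulk of the whole fusion, so the tag alone could produce just this progressive retardation.

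I would therefore explain the gels as DNA binding by the fusion protein, expected from Sso7d whether or not PmFKBP46 contributes. PmFKBP46 may well bind DNA, but this experiment cannot tell you. Have the student cleave and remove the tag, or express PmFKBP46 with only His6, and repeat the titration. Alongside it, run His6-Sso7d at matching molar amounts, ideally fused to a nonbinding protein of similar size, with BSA as a protein-load control. A shift that persists with clean, Sso7d-free PmFKBP46 would support the claim.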